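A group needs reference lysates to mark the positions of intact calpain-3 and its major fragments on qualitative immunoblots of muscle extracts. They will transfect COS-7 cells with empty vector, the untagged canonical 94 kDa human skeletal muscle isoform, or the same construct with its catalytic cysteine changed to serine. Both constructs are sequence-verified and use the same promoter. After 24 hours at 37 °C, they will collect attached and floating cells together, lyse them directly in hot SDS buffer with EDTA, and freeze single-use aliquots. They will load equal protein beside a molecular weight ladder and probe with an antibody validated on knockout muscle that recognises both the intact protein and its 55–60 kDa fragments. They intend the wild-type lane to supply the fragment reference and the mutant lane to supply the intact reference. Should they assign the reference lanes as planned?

Calpain-3 cuts itself, and that largely determines what I expect in each lane. The full skeletal muscle isoform contains the insertion sequences that make it prone to rapid autolysis, and COS-7 cells lack the muscle titin environment that helps to stabilise it. Over 24 hours, much of the wild-type protein should therefore become fragments of about 55–60 kDa. A faint or absent 94 kDa band would be no loss, since that lane is meant to supply fragments.

Could the fragments disappear too? They will turn over, but continuing expression should replenish them, and the antibody is known to recognise them. If the active protease makes some cells detach, collecting the floating cells keeps that material in the sample. Hot SDS with EDTA should stop proteolysis at harvest, and single-use aliquots leave little opportunity for the pattern to drift between blots.

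For the intact marker, I need a protein that resists autolysis and still runs in the right place. Replacing the catalytic cysteine with serine effectively abolishes activity while exchanging just one sulphur atom for oxygen, which should not visibly alter migration in SDS. There is no tag to shift the band, and the sequence is verified. Other cellular proteases might nick a little of the mutant, but a minor lower band would not obscure a dominant one at 94 kDa. The empty-vector lane will identify any host bands, and knockout validation supports the antibody's specificity in muscle.

Equal total protein may give unequal signals, because the two forms differ in stability despite their shared promoter. That would matter to me if the group were comparing amounts, but they only need positions, and the ladder provides an independent check on those.

I find nothing here that warrants another construct or a different harvest. I am confident in the assignment, though less sure of the relative intensities of individual fragments. They should go ahead, using wild type as the fragment reference and the catalytic mutant as the intact reference.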